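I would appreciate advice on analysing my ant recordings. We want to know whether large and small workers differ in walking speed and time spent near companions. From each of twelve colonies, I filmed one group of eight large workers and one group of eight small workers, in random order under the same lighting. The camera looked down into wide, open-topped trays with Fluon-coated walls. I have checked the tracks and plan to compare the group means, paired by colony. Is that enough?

Yes, your paired comparison suits this design. When tracked animals differ in size, I check whether they were filmed beneath a close-fitting lid. A low ceiling can change movement even while allowing walking, and may affect larger animals more. Your trays are open at the top, so that cause is absent and you need no additional recordings at different heights.

Average each measure over the eight ants in a video. For each colony, subtract the small-worker mean from the large-worker mean, then plot the twelve differences. If they are reasonably symmetric without extreme outliers, use a paired t test. The statistic is the mean difference divided by its standard error, which is the standard deviation of the differences divided by the square root of twelve. It has eleven degrees of freedom.

Report each difference with its confidence interval. State whether speed and proximity are expressed in millimetres or body lengths, since these answer different questions. You can then interpret the results as differences between worker size classes in your trays.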